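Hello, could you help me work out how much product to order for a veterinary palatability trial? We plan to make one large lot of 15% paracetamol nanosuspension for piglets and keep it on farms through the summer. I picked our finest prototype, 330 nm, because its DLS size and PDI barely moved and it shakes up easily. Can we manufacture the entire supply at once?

Hold the order until you have done microscopy. Steady DLS readings can hide micron-sized needles, and your finest prototype may be the most vulnerable, because small particles dissolve and feed larger crystals, particularly in heat.

Examine fresh, redispersed, undiluted samples of every prototype at 200× and 500×, keeping slides wet. Reject any with needles over 2 µm. Store the rest sealed for ten days at room temperature and 40 °C, then inspect and reject again. Confirm a survivor in independent batches. Order small lots until longer testing supports a whole summer.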